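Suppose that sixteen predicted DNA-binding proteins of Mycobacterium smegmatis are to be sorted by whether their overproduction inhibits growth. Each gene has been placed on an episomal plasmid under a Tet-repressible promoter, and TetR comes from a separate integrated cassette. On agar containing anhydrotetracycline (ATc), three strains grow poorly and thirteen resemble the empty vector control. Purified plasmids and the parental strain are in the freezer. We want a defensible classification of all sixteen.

Begin with what a plate reports. Growth is inhibited when a protein exceeds some threshold T. Let I be its level after induction and U its level without TetR. Since ATc need not abolish repression, I can be lower than U, even with more inducer or less repressor.

Three cases follow. If T is below I, induction reveals the inhibitor. If T exceeds U, neither condition does. If T lies between them, induced cells look healthy, yet repressor-free cells receiving the plasmid cannot form colonies. Counting transformants therefore detects inhibitors that induction misses.

Colony yield also depends on DNA amount, cell competence, and DNA quality. To cancel the first two, electroporate equal amounts of all sixteen plasmids into one batch of the TetR-free parent, including empty vector, a known inhibitor, and no DNA. Plate dilutions on selective agar and calculate:

R = (construct colonies per microgram) / (empty vector colonies per microgram in the same host).

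To exclude poor quality, confirm that the same preparations transform TetR cells normally without ATc. Repeat independently.

Expect R around 0.001 or less for inhibitors and roughly 0.1 to 1 otherwise. The logarithmic midpoint, 0.01, makes a starting cutoff. These ranges rest on limited evidence, so adjust for your scatter and repeat borderline cases.

Next, spot tenfold dilutions of the TetR transformants on 0 to 50 ng/mL ATc, using intermediate doses to rank potency. Sample any liquid cultures within hours, before cells with lost or rearranged plasmids take over.

Either test, if reproducibly positive, establishes inhibition. Note genes detected only without TetR. A negative requires normal transformation and growth without TetR and no effect of induction. Sequence promoter and insert from those repressor-free colonies, and compare important negatives with a known inhibitor by tagged-protein Western blot. Because U may itself be low, negatives hold only at the expression achieved.

Finally, R cannot separate death from arrest, and this reasoning does not directly cover vectors encoding their own repressor or promoters requiring an activator.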